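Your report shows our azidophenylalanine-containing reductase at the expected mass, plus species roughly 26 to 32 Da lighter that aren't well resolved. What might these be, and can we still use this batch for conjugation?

The lighter species are most likely protein in which the azide has been reduced or has lost nitrogen. The batch is probably still usable, because the material at the expected mass should react normally, but the yield may be lower. The main possibilities are these:

1. Reduction to aminophenylalanine gives a loss of 26 Da and is my best bet. It happens during expression and on exposure to DTT or TCEP, and a reductase with its cofactor might contribute. The amine will not click and cannot practically be restored. Next time, omit reductants where possible and try a shorter induction.

2. Loss of nitrogen gives a loss of 28 Da. UV or prolonged room light can cause this in the sample, so work with foil-wrapped tubes and collect fractions with the UV lamp off. It can also occur in the mass spectrometer, in which case your protein is fine. If the peak shrinks with gentler source settings and the LC's UV detector off, it arose during analysis.

3. Tyrosine misincorporation gives a loss of 25 Da, which is indistinguishable from the amine at this resolution. Substantial full-length expression without azidophenylalanine would point to this, and supplying 1 to 2 mM fresh amino acid usually helps.

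I would not assign the 32 Da edge separately, since unresolved peaks give unreliable masses. Peptide mapping could identify the species if you need that.

The most useful test is a small conjugation. Desalt an aliquot into reductant-free buffer without sodium azide, and treat 20 to 50 µM protein with ten equivalents of a DBCO reagent for a few hours at room temperature or overnight in the cold, protected from light. Measure the shift by intact mass, or use 5 kDa DBCO-PEG and a gel. Include wild-type protein if available, because DBCO reacts slowly with cysteines.

If most of the protein shifts, go ahead and scale up. If conversion stalls too low for your application, separate the conjugate or prepare a fresh batch, since extra reagent cannot recover lost azide.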